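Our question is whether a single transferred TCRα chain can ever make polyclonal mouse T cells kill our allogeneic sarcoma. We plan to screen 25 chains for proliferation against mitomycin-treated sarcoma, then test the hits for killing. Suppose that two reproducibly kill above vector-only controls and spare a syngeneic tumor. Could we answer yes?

Best answer: Your first stage selects on a response other than the one you want, and such stages lose positives that lack that response. Fecal culture similarly overlooks bacteria still living in a mouse's gut, for reasons unknown. With TCRα chains, proliferation against tumor can miss about half the killers, on limited evidence, which is why fuller screens add splenocytes of the tumor's haplotype.

That loss matters when a conclusion depends on the rejected chains. Yours asks whether this can ever happen, and further killers among the rejects couldn't undo two confirmed examples. So yes, you could. Run the screen as planned, and report those two chains with their killing data and controls.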